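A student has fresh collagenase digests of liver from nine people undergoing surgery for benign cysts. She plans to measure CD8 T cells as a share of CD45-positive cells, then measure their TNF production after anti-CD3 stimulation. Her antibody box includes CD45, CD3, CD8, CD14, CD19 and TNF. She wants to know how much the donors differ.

Give CD14 a separate channel and inspect it after gating live, single, CD3-positive CD8 lymphocytes.

**1. Why not dump it?** Some genuine liver CD8 T cells bear CD14, probably of myeloid origin, and make abundant cytokines. Discarding them lowers frequency and TNF unevenly across donors.

**2. How much TNF response would she miss?** She would miss f(p − q), where f is the CD14-positive fraction and p and q are the responding proportions with and without CD14.

**3. Can she borrow a published f?** No. Laboratories disagree, so she should measure it in each fresh digest.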